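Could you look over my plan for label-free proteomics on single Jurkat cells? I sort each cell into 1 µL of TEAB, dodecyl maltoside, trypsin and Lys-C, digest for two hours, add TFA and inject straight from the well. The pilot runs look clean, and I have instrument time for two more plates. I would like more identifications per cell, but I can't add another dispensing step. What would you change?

Add fresh dithiothreitol (DTT) to your master mix, starting at 1 mM, and do not alkylate. Your current recipe loses cysteine peptides because they stay disulfide-linked or oxidize. DTT keeps them reduced during digestion, and prompt acidification to about pH 2 preserves the free thiols. Keep the plate cold, and search with fixed carbamidomethylation turned off, or those peptides will stay hidden.

You might gain nearly a fifth more precursors and somewhat under a tenth more proteins. Results across labs are mixed, so first compare size-matched cells with and without DTT on one plate, with match-between-runs off.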